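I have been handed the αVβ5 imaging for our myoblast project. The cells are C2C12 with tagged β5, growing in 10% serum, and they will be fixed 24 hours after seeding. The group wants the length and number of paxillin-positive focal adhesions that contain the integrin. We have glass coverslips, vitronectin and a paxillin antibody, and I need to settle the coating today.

Would vitronectin be too slow? That matters when the goal is large αVβ5 networks, which take about ten days on it, against one to three on fibrillar collagen I. My targets, though, contain paxillin. They are focal adhesions, and vitronectin supports those within a day, so the usual coating is right.

I will coat the glass at 5 µg/mL, seed the cells and fix at 24 hours. Then I will outline the paxillin-positive adhesions, keep those containing β5, and record their lengths and number per cell.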